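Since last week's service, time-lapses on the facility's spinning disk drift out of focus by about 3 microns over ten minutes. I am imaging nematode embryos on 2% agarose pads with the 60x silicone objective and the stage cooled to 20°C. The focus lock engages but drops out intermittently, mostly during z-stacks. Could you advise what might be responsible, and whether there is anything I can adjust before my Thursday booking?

My best bet is thermal drift that goes uncorrected when the lock drops. Silicone oil gives a weak coverslip reflection, so slight misalignment during servicing could make the lock marginal.

1. Let the cooled stage and oiled objective equilibrate for an hour, and check for new draughts.
2. Clean the lens, apply fresh, bubble-free silicone oil, and check the correction collar.
3. Check whether the service reset your settings. Use the piezo for stacks, if fitted, and lock only between timepoints.
4. Seal pads with VALAP to prevent shrinkage.

Before Thursday, film beads dried onto a coverslip and mounted in water for ten minutes, unlocked. Drift implicates the microscope, while stability implicates your pad. Report persistent dropouts to the facility for recalibration, and meanwhile add 3 microns to each end of your stacks.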